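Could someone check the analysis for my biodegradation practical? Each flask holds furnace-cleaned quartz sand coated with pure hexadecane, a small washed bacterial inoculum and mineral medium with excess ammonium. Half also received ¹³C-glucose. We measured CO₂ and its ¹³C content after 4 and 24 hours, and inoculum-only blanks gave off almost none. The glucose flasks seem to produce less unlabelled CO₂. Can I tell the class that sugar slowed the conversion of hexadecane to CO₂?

Yes, provided the difference survives ordinary partitioning and is consistent across replicates.

A fall in unlabelled CO₂ is ambiguous in soil, where microbes can respire added sugar while continuing to break down organic matter for its nitrogen. There you would also measure gross nitrogen mineralisation with ¹⁵N. Hexadecane contains no nitrogen, however, and your cleaned sand supplies no organic matter. The bacteria get their nitrogen from the medium, so ammonium pool dilution would reveal nothing about the hydrocarbon.

1. Correct the CO₂ amounts and isotope values for background, and account for dissolved inorganic carbon, especially if pH differs between flasks.
2. Writing A for atom% ¹³C, calculate hexadecane-derived CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control). The controls are the hexadecane flasks without sugar.
3. Subtract control CO₂ at each sampling time and calculate a confidence interval from the replicate flasks.

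A clearly negative difference means that glucose slowed hexadecane mineralisation during the incubation. That is consistent with the bacteria using the more accessible carbon source first.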